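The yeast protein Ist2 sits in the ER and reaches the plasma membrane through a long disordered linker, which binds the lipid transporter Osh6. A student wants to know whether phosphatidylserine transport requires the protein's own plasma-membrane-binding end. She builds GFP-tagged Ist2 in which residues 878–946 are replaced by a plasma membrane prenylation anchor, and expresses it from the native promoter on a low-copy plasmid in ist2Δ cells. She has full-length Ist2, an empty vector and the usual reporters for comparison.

A hasty verdict would dismiss this construct as a damaged truncation because residues 878–946 are missing. That concern belongs to designs that leave the long linker with a free end. Ist2 that simply stops at residue 877 can mislocalize and appear to aggregate, so its phenotypes may reflect a loss of functional protein. Here the transmembrane domain holds one end of the linker and the prenylation anchor holds the other. The swap is a suitable test, and the student can proceed with the ordinary comparison.

1. Image several transformants beside full-length Ist2, using the same settings and a tagged tricalbin. Peripheral patches that overlap the tricalbin indicate contact sites. A strong nuclear ring is not expected, because the new anchor restores tethering.

2. Examine tagged Osh6 in each strain, since correct placement of Ist2 does not guarantee recruitment. Include an Ist2 binding-site mutant as the baseline, because some Osh6 is normally cytosolic.

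3. Follow a phosphatidylserine reporter in cells carrying the swap, the full-length protein or the empty vector.

4. Put the same three plasmids into ist2Δ psd1Δ cells and compare growth with and without ethanolamine.

If the swap localizes, recruits Osh6 and supports transport and growth, the native end is dispensable for this function as long as another anchor takes its place. If it localizes and recruits Osh6 but fails the functional tests, the native end may contribute something that the substitute lacks. Neither outcome shows whether tethering itself is dispensable, because both proteins are tethers.

The idea that such linkers need two attachments rests on microscopy of one protein, and results from other laboratories are mixed. The images from step 1 are the way to confirm that a particular tag and anchor behave well. With normal patches in hand, no further redesign is needed.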